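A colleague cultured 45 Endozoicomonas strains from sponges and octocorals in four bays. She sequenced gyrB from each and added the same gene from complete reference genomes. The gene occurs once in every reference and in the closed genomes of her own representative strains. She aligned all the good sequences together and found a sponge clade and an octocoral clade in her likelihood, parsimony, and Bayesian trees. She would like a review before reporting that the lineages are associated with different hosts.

The natural first move is to pool all the good sequences and look for host clades, and here that is correct.

Pooling causes trouble when a marker has divergent copies within a genome, as 16S can in this genus. Each clone then samples one copy, and a single strain can occupy several branches. With such data, she would have to identify copy types from genomes, classify her own sequences and the references, and analyze each type alone. Her marker, however, is gyrB, which occurs once per genome. Every strain contributes the corresponding locus, so there are no copy types to separate and no sequences to discard on that account.

The review therefore needs only the ordinary steps.

1. Confirm that the reads are clean, that primers are trimmed, and that the sequences translate without unexpected stops.

2. Inspect the pooled alignment to ensure that it preserves codons and covers the same region in isolates and references. Root the trees with a suitable relative, such as Hahella.

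3. Check the inference settings. GTR with gamma-distributed rates is a workable model, 1,000 bootstraps suit the likelihood and parsimony analyses, and the Bayesian runs should have converged.

4. Summarize the three trees in a strict consensus. Both host clades already occur in all three, so they will remain even if deeper branches collapse.

5. Mark the source animal and bay on each tip. The claim is strongest if each clade includes several animals from several bays, since repeated isolates from one animal say little about its host group.

If these routine checks pass, she can report the association from the analysis she already has. Her wording should stay at the level of sponges and octocorals and refer to the cultured strains. Finer distinctions among related hosts may call for genome comparisons.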